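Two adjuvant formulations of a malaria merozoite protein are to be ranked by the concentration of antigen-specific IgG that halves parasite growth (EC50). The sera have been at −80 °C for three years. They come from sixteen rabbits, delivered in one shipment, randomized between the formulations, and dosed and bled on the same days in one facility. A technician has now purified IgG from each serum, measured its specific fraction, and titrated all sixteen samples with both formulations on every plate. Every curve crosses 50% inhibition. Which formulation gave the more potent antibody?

Compare the two groups directly, using the titrations in hand.

Stored sera can mislead when they stand in for the comparator of a vaccine given to a later batch of animals. Potency per microgram of specific IgG can differ two- to threefold between rabbit cohorts on an identical regimen, and assaying the samples together leaves that difference intact. Such a comparison needs a freshly immunized comparator group.

These rabbits, however, were randomized from one shipment and immunized together. Any cohort effect is shared by both groups and cancels in their ratio. The sera also share their storage history and assay plates, so no new animals are needed.

Multiply each well's total IgG concentration by that rabbit's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per rabbit. Let d be the difference between the groups' mean natural-log EC50s, and s their pooled standard deviation. Report the geometric mean ratio, exp(d), with 95% limits exp(d ± 2.145 × s × √(2/8)). If the interval excludes one, the formulation with the lower EC50 gave the more potent antibody.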